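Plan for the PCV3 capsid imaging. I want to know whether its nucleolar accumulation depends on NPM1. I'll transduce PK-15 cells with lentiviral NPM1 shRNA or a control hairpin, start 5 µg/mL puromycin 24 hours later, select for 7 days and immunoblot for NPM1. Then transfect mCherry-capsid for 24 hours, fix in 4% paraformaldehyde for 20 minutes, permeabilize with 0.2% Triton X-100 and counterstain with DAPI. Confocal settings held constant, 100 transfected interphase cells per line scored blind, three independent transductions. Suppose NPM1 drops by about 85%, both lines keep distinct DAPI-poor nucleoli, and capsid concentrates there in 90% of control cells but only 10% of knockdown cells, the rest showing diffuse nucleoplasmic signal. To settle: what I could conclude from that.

Suppose we conclude that capsid needs NPM1 and later turn out to be wrong. Which step could our controls have missed?

First, we might have lost the destination itself, because NPM1 helps organise the nucleolus. Distinct DAPI-poor nucleoli in both lines argue against that, so wholesale disassembly cannot explain a fall from 90% to 10%. Subtler changes in nucleolar composition remain possible, but those would make the dependence indirect while leaving it real.

Second, the hairpin might silence something else, which neither the control hairpin nor the blot would show. Repeating the transduction repeats that same error. However, the unintended target would have to nearly abolish nucleolar accumulation while sparing nuclear import and visible nucleoli. That is much less likely than an effect of losing 85% of NPM1, a major nucleolar partner for basic proteins such as this capsid. Rescue with shRNA-resistant NPM1, or a second hairpin, would close that gap.

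Third, could preparation create the pattern? We read mCherry directly, so antibody access to dense nucleoli is irrelevant. Fixation can shift mobile proteins, but it would have to erase strong enrichment in just one of two identically treated lines, which is unlikely.

So we can conclude that efficient nucleolar accumulation of mCherry-tagged PCV3 capsid depends on NPM1 in PK-15 cells, with rescue as the natural confirmation. The nucleoplasmic signal shows that capsid still enters the nucleus, which places the defect at nucleolar targeting or retention. We have not shown direct binding or a requirement during infection.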